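Dear student,

Laboratory stocks come with more history than their labels record, and we tend to mistake its effects for our findings.

Mice bought for their slow retinal degeneration can also harbour rd10, a recessive mutation that routine genotyping misses. Pups with two copies lose their photoreceptors quickly, and the advertised mutation takes the blame.

Likewise, E. coli K-12 seems an empty host for attaching foreign sugar chains to proteins, since it makes no O-antigen chain of its own. Yet remnants of that pathway can leave most of the protein unmodified, by a mechanism still unsettled.

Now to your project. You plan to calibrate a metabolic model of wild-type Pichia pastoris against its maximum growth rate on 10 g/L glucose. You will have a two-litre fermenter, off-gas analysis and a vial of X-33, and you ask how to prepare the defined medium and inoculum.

You too would be trusting a label for a function nobody has checked, so an inherited fault could become a fitted parameter. Like those mice and bacteria, X-33 passes the obvious test: it grows without histidine. But it does so slowly, and your model might explain the shortfall as limited glucose uptake.

X-33 has a defective His4, C557G, and over 70 other mutations from its parent GS115. For a wild-type model, obtain Y-11430 (CBS7435), much as a breeder would obtain clean founders. If you model X-33 itself, this fault, unlike the other two, can be fed. Add histidine to both preculture and fermenter. Your glucose should yield about 5 g/L of dry cells, needing 10–15 mg per gram, so start at 75 mg/L. Check that twice as much gives no faster growth, and allow histidine uptake in the model, bounded by measured consumption.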